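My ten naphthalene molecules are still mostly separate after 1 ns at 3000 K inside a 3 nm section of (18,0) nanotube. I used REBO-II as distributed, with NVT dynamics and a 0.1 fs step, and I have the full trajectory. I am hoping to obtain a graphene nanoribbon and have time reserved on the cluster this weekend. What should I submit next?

The usual next move is more heat, but exceeding 3000 K destabilizes the nanotube. Removing the hydrogen that obstructs fusion also disappoints, because uncapped carbon tends to close into cages or inner tubes. Use a hydrogen-free run only for diagnosis: if rings fuse there, C–H chemistry is your bottleneck.

For the weekend, queue eight copies of your job with every hydrogen present. Give them C–H attractive exponents, β in B·exp(−βr), of 1.50, 1.51 and so on through 1.57 Å⁻¹, in place of 1.4344. The best first guess is 1.54, which takes the bond from 4.53 to about 3.8 eV. Keep that fine spacing, since a coarser grid can skip the entire ribbon window.

Minimize the final frames, count hexagons, and average the guest atoms' distances from a fitted plane. Prefer a well-fused strip near 0.7 Å with around 30 hydrogens still attached to your 100 carbons. Leftover hydrogenated fragments call for larger β, while bare shells call for smaller.

Starting positions could matter and remain untested, so confirm the winner after repacking.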